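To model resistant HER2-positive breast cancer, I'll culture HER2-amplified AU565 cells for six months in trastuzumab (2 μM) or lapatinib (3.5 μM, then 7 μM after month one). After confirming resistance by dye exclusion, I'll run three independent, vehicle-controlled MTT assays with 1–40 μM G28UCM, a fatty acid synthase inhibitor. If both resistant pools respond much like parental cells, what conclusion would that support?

My first question is whether the pools will still be HER2-positive after six months of selection against HER2. If cells lacking the amplification took over, I would be testing a different kind of cancer. That would require a pre-existing unamplified population or ready loss of the amplicon, together with another way to sustain growth. This can happen in heterogeneous tumours, but AU565 is an established line with high-level amplification and strong HER2 dependence. Resistance is much more likely to come from bypass receptors or altered downstream survival signalling, with the amplification retained. A HER2 blot or FISH would document that, but I have no particular reason to expect its loss.

I also wonder whether MTT could hide a difference, since it reports reducing activity and G28UCM targets metabolism. Normalising each pool to its own vehicle control removes baseline differences in signal per cell. Slower growth in a resistant pool could shift its apparent IC50 somewhat, but to conceal substantial cross-resistance, an artefact would have to offset it across the dose range in two separately selected pools. That seems unlikely, provided the curves show real inhibition between 1 and 40 μM rather than all being flat.

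Similar dose-response curves would therefore support the conclusion that acquired resistance to trastuzumab or lapatinib confers no appreciable cross-resistance to G28UCM in these AU565 cells. I would say that the compound retains its activity in vitro in both resistant models, which makes fatty acid synthase inhibition worth pursuing after anti-HER2 treatment fails. The comparison alone would not establish that the effect is on target or that the compound restores sensitivity to either drug.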